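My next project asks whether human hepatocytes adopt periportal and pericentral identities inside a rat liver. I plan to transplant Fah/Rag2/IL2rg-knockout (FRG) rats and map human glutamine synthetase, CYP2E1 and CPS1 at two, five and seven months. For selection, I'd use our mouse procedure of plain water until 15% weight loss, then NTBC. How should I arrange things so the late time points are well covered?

Those late samples are what the mouse procedure would cost you. Most recipients die before five months, and even tightening the threshold to 10% leaves only about a third. Weight loss looks poorly matched to liver enzymes in moribund rats, although how poorly hasn't been measured.

Give 30 mg/kg retrorsine intraperitoneally a fortnight before infusing 2.5 million cells into the portal vein. Starting a week before surgery, supply water with 0.2 mg/L NTBC for seven days, then 5 mg/L for four, and repeat. Don't lengthen the injury phase to get bigger colonies, because nine-day phases kill about half within six weeks.

The full regimen brings most rats to five months in the one line where it is established. Which element matters most remains open. Allow spare animals for month seven, when successful grafts reach around 30% repopulation. Cycling causes fibrosis, so add a collagen stain to your maps.

Begin with a two-month untransplanted pilot, recording daily weights and end-of-phase ALT and AST under humane rescue criteria. Use five-day injury phases if early rescue is needed. If injury develops without it, keep seven.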